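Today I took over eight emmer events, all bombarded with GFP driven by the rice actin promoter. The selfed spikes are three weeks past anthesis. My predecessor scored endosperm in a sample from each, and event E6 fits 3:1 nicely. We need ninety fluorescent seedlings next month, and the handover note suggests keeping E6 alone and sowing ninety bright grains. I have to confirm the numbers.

Ninety from ninety assumes that the embryo expresses whenever the endosperm does, and nobody has looked. They should share the inserts, but even the actin promoter doesn't ensure shared expression. Nor does E6's ratio, which only describes endosperm.

I could budget nine seedlings per ten bright grains and sow a hundred. But that is a loose average from narrow evidence. E6 might lose nothing or give me an entirely dark tray, so I'm keeping all eight events until I know.

The spikes are the right age for isolating embryos, at 20–25 days. I'll take sixty bright grains and some dark ones per event, germinate the embryos for a few days, and log both tissues grain by grain. With a positive in both and b in endosperm only, I need 90 × (a+b)/a bright grains, plus spares for chance and poor germination. Sixty matches without a miss would put failure below about 5% with 95% confidence.

PCR will tell me whether dark seedlings are silent carriers. I'll pick the final ninety by their own fluorescence.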